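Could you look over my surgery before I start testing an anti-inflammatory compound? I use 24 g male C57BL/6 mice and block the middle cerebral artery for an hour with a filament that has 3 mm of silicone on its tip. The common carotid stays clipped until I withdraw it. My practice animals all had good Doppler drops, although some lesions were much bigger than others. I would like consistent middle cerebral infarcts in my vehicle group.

Leave the common carotid unclipped throughout occlusion. In about half of these mice, the posterior cerebral artery has no basilar connection and relies on carotid flow, so your clip can add hippocampal and thalamic infarcts, roughly doubling the lesion. Enter through the external carotid stump, and temporarily tie the pterygopalatine artery to limit collateral flow. Also switch to a 1.5 mm coating, because longer ones can block the posterior artery's origin. Make all three changes together. Results differ between laboratories, so check posterior sections in a pilot. Your Doppler cannot exclude this damage.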